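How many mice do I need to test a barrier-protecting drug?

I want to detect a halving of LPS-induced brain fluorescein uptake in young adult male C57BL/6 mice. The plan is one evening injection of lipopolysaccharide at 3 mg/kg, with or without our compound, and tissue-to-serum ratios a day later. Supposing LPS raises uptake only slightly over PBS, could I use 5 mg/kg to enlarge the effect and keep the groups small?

Your sample size depends mostly on having a solid leak to halve. One evening injection may not provide it: 3 mg/kg can be too weak, while 5 mg/kg can kill mice and leave you comparing survivors. Giving 2 mg/kg intraperitoneally on two evenings in a row produces leak, apparently with few deaths.

Because outcomes differ from lab to lab, pilot that schedule alongside your single 3 mg/kg dose, each with PBS controls and approved humane endpoints. Inject an hour after lights-off, and record survival and uptake 24 hours after the final injection.

Let D be mean LPS uptake minus mean PBS uptake, and s the standard deviation among LPS mice. For 80% power at a two-sided 5% level, you need roughly 16s²/(D/2)² mice per group. A leak half as large thus takes four times the animals at the same spread.

Keep one injection if it gives clear, survivable leak. Should both schedules fail, check lighting, LPS potency and the assay. If only the repeated schedule succeeds, adopt it and calculate your group size from its D and s.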